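Anyone whose yeast cultures turn acidic might suppose that more buffer can only help. Near neutrality, however, citrate-phosphate causes a long delay in growth even at moderate strength. The cause is unknown, and the solution lies in reformulating the medium so that less buffer is needed.

Protein spectroscopists meet something similar. The detergent surrounding a purified membrane protein can break one of its links to heme iron, possibly by pulling subunits apart, while another detergent preserves it. In each field the medium influences the result, and this stays hidden until someone varies it.

Worked case

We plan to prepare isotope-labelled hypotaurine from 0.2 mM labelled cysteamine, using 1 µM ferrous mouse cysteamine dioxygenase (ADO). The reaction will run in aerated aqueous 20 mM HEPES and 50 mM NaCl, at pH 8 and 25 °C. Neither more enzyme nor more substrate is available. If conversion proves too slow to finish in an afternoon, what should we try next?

Here the unvaried background is the solvent, and the process at stake is turnover. Unlike the yeast medium, it offers no obvious excess to cut back. The detergent is the closer guide, since different surroundings might give better contacts at the iron. Staying with plain buffer means accepting a substrate half-life of about 150 minutes, and perhaps abandoning a workable preparation.

Which additive helps cannot be reasoned out by analogy. Sucrose, PEG-200 and serum albumin all inhibit mouse ADO, but concentrated glycerol activates it, apparently by favouring cysteamine binding through both thiolate and amine. A few percent does little, whereas 55% raises kcat/KM about sevenfold, predicting a half-life near 22 minutes.

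For each millilitre, combine 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Complete the volume with water, enzyme and finally fresh cysteamine, and aerate gently throughout. Pilot 0, 40 and 55% glycerol, measuring hypotaurine against standards matched to each, and commit the labelled material to the fastest condition.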